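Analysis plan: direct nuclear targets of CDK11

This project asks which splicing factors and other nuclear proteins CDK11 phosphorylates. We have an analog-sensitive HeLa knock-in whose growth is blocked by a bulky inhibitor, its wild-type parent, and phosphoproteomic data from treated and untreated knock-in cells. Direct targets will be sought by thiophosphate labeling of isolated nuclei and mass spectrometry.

The main design decision is to raise the kinase level before harvest. A knock-in can be fully inhibitable yet deposit too little label for mapping.

1. We will express tagged analog-sensitive CDK11 in the knock-in, verify higher expression by immunoblot and confirm cyclin L binding by immunoprecipitation. We will omit this only if endogenous labeling proves strong and specific and recovers known substrates.
2. Each condition will have at least two replicates of about 1 mg of nuclear protein. Negative controls will be wild-type nuclei with analog and overexpressing nuclei with ordinary ATP.
3. Cells will swell for 15 minutes on ice in 10 mM HEPES pH 7.4, 10 mM KCl, 2 mM MgCl₂ and protease inhibitors. After douncing, nuclei will be pelleted through 30% sucrose (1,000 × g, 10 minutes) and washed three times.
4. Nuclei will rotate for two hours at 30°C in 2 mL of that buffer containing 0.5 mM MnCl₂ and 100 µM 6-PhEt-ATP-γ-S, without competing ATP or GTP, and then be pelleted.
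5. Aliquots will be alkylated with p-nitrobenzyl mesylate and blotted for thiophosphate ester. Since support for adding kinase is limited, mass spectrometry will wait until the supplemented line clearly outlabels the plain knock-in and the controls.
6. Accepted sites must occur in every experimental replicate and in no negative control.
7. We will check for the known substrate SF3B1. Any search of the polymerase II C-terminal domain will use its noncanonical repeats, since consensus repeats lack trypsin sites.
8. To guard against overexpression artifacts, candidates will be compared with our inhibitor data at endogenous kinase levels. We will also try an inhibitor covering both CDK11 paralogs, because redundancy can hide responses.

Priority candidates will be tested with purified kinase. Undetected proteins will not be classed as nonsubstrates.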